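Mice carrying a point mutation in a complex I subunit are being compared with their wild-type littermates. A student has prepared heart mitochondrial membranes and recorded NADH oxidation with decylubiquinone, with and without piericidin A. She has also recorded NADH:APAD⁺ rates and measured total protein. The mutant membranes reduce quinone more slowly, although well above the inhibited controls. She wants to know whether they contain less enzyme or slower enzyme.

**Question 1. Can she attribute the inhibitor-sensitive NADH rate to complex I and keep her assay?**

Yes, she can. Trouble with NADH arises in organisms such as Yarrowia that possess the alternative dehydrogenase NDH2. It reduces the same quinone, resists piericidin and can even follow complex I through purification, so inactive mutants can appear active. Deamino-NADH is needed to separate the two enzymes there. These membranes come from mice, which have no NDH2, so changing the donor would remove no such interference.

**Question 2. How should she obtain the two rates?**

For quinone reduction, she uses equal amounts of membrane protein in buffer at a fixed temperature, with alamethicin to give the substrate access. She adds 200 µM decylubiquinone, includes 1 µM piericidin A in the control wells, and starts with 200 µM NADH. She fits the linear decline in A340 minus A380. Activity in µmol/min/mg equals |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × protein in mg/mL). After confirming that inhibition is comparable in both genotypes, she subtracts the inhibited rate as usual.

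For content, she uses 100 µM NADH and 500 µM APAD⁺ with piericidin and alamethicin. She follows A400 minus A450 and applies the same formula with 3.16 mM⁻¹ cm⁻¹. This reaction reports on the flavin site without requiring quinone reduction.

**Question 3. How does she distinguish less enzyme from slower enzyme?**

Her quinone rates clearly exceed background, so she can divide each by the corresponding APAD⁺ rate and compare the ratios across animals. If both rates fall in proportion, lower content explains the defect. If the ratio falls, quinone reduction per enzyme is impaired. She should report both underlying rates as well. A lower ratio does not by itself prove that the mutated residue is catalytic, because that claim needs structural or spectroscopic support.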